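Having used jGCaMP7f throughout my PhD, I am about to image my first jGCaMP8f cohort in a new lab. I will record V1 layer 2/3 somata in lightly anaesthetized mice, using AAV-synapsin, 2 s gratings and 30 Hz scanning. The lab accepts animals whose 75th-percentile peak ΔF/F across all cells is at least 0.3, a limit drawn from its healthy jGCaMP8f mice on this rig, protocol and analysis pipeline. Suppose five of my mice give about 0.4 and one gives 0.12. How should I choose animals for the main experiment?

Use the lab's limit as written. Amplitude benchmarks mislead when they are carried across a change of indicator, stimulus or frame rate. For example, in this preparation 8f gives smaller grating peaks than 7f despite its larger single-spike response, so a 7f limit can fail a healthy 8f mouse. Your limit comes from 8f mice recorded and analysed just as yours will be, so it is already the right comparison.

1. Record each mouse with the standard gratings at 30 Hz.
2. Run the lab's pipeline and take each cell's peak ΔF/F at its preferred grating.
3. Calculate the 75th percentile across all cells for each mouse.
4. Compare that value directly with 0.3.

A value of 0.12 would be low relative to healthy animals expressing the very same sensor, so the choice of indicator would not account for it. With the readings you describe, take the five mice near 0.4 into the main experiment and exclude the sixth.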